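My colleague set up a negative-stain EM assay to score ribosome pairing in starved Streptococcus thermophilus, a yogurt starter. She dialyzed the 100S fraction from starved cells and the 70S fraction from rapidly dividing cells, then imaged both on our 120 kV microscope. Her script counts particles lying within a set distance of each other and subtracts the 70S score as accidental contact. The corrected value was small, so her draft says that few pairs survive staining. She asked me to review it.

Replace the blank with ribosomes from a strain lacking hibernation promoting factor (HPF) or its C-terminal dimerization domain, prepared identically and applied at the same concentration. Until then, drop the subtraction.

This species makes long HPF, and in such bacteria a dialyzed 70S fraction can look about as rich in true dimers as the 100S fraction. The likely reason is that single ribosomes travel through the gradient holding a two-headed HPF, then recruit a second ribosome. Any pairs formed in the tube would be there whichever microscope followed. The draft may thus have subtracted real dimers from real dimers, and the small remainder says little about stain damage.

Rescore each sample by eye and report 2D/(2D+M) separately, with D dimers and M monomers, as a property of the grid. Use class averages to establish a recurring contact between small subunits, since distance alone cannot identify a dimer.

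This concern rests on cryo-EM of a single species. Test it here by blotting the dialyzed blank for HPF and resedimenting it to look for 100S material.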